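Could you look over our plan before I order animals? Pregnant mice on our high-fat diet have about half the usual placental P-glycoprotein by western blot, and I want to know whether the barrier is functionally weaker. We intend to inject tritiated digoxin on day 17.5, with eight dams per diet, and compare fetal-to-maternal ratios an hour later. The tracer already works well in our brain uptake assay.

I would switch to paclitaxel, because digoxin could miss a real loss. Mouse placental P-gp sits between two syncytial layers connected by gap junctions. Narrow, poorly membrane-permeable digoxin appears to slip through these and avoid the pump, however well it performs in brain. Paclitaxel is bulky and lipophilic. Halving activity should raise its ratio by about 75%, against under 20% for digoxin.

Replace the injection with a subcutaneous infusion of about 3 µg/h for 48 hours, ending on day 17.5, and verify a plateau. Assay maternal and fetal plasma, aiming to quantify 0.2 ng/mL.

Diet could also alter protein binding, so run equilibrium dialysis on both plasmas in each group. Multiply each total fetal-to-maternal ratio by the fetal unbound fraction divided by the maternal one, and compare those values.

Quantify MDR1A and MDR1B in the labyrinth too. The bypass is inferred from limited evidence, so include knockout or inhibitor controls to confirm that your readout responds to P-gp.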